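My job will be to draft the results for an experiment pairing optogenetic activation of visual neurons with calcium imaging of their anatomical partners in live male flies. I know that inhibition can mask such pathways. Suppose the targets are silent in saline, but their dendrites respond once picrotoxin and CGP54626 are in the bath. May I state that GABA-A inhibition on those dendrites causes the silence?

No, that sentence names a receptor and a place, and this design gives me neither. Picrotoxin blocks glutamate-gated chloride channels as well as GABA-A receptors, and CGP54626 takes out GABA-B. Both reach the whole brain. Seeing the signal in dendrites tells me where calcium rises, without locating the inhibition.

What I can say firmly, once the controls hold, is that inhibition hides the response, just as it does for LC10a input to male aDNs. Saline alone would have led me to write off a working pathway.

So I need recordings of the same dendrites before and after 15 minutes in 150-300 µM picrotoxin plus 50 µM CGP54626, with the drugs still present during stimulation. I also need vehicle-only flies and drugged flies raised without retinal. Cells can become active on their own in picrotoxin, so the rises must follow the light and be missing from those groups.

As for the route, I would bet on the direct contact over a detour through other released neurons, and I will present it as the leading interpretation. My results sentence will read, "Blocking inhibition revealed a stimulus-locked dendritic response."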